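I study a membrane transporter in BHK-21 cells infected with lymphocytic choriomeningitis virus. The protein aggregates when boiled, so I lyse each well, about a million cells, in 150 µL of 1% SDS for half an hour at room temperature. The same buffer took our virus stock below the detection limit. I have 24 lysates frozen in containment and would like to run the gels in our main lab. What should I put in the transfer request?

A request based on the stock result could declare infectious lysates safe. Neither killing free virus nor unfolding proteins well shows that a buffer inactivates infected cells. Hantavirus-infected monolayers can stay infectious after 30 minutes in unheated 1% SDS, while the gentler 0.5% NP-40 can leave nothing detectable. That evidence is narrow and does not settle what your virus will do, so keep the tubes inside and test as follows.

1. Prepare infected wells at the highest cell load you will ever harvest. Starting from infected cells matters more than anything else here.
2. Treat at least three wells with your complete SDS buffer, using your smallest volume and usual time and temperature. Treat another set with 0.5% NP-40 for 30 minutes as a possible replacement, and a third with saline.
3. Remove the reagent by two rounds of dilution and 100-kDa ultrafiltration. Handle the saline samples identically to show that virus survives the processing.
4. Process uninfected lysate in each buffer too, then spike it with a little virus. Micelles can stay above the filter and suppress growth, making a failed treatment look successful.
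5. Culture all retained material on fresh cells for at least 7–9 days, preferably with further passages.
6. Test the supernatants by immunostained plaque assay, since healthy-looking cells may be infected.
7. Accept a treatment only if the saline and spiked controls grow and every treated replicate is negative. One positive rejects it. Do not calculate a percentage killed, because survivors have multiplied during culture.

Put the exact conditions, cell limit and control results in your request, and wait for biosafety approval. If SDS fails, either run the existing lysates inside containment or validate an additional treatment for them. A pass for fresh NP-40 lysates would not cover adding NP-40 to your SDS tubes.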